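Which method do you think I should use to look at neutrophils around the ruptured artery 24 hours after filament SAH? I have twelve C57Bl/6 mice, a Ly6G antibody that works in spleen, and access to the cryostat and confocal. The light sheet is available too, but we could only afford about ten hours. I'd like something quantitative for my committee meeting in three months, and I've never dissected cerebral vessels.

I'd use serial cryosections and confocal imaging. This avoids fine vessel dissection, suits your antibody and should give you numbers within six to eight weeks.

1. Use two mice to practice, then aim for six SAH and four shams, recognizing that deaths may reduce this.
2. At 24 hours, perfuse with PBS and 4% PFA. Postfix the opened skull overnight, then ease the brain out, cutting the carotids flush with the bone under a dissecting scope so the arteries and clot stay attached. In C57Bl/6 mice, the tear usually seems to lie where the internal carotid bends just inside the skull, so it is easily left behind. Photograph the underside and skull base.
3. Sink in 30% sucrose, freeze in OCT and cut 20 µm coronal sections from the carotid's cut end to beyond its bifurcation onto adhesive slides.
4. Stain every fifth section for Ly6G, smooth muscle actin and DAPI. Use far red for Ly6G because blood autofluoresces, and include identically fixed spleen and a control without primary antibody.
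5. The site varies, so find the wall breach, staining intervening sections if needed. Count blind within 100 µm of the artery in five or so sections around it, reporting cells per mm² with one value per mouse. Score lumen, wall and clot separately, and include the opposite side.

Bleeding itself delivers neutrophils, so measure clot area too before claiming recruitment.

If the pilot clots or tears stay on the skull, leave the brain in place and decalcify in EDTA for one to two weeks. Save the light sheet for one or two illustrative specimens later, since clearing clot takes optimization.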